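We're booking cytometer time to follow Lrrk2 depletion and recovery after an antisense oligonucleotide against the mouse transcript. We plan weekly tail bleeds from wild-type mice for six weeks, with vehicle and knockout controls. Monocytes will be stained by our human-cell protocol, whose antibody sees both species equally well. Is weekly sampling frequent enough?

The interval matters only if your baseline is visible, and your evidence for that comes from another kind of sample. Tests that handle abundant material often lump modest amounts together with zero. In yeast, a dye test that detects fully restored wall chitin can score partly restored cells as unchanged.

Your untreated mice may be that intermediate case. Mouse macrophages grown in culture have only a fifth or so of the LRRK2 found in human ones, the likely reason that wild-type staining can coincide with knockout background. With no room to fall, your curve would stay flat at any sampling frequency, and an effective oligonucleotide would look useless.

Hold the bookings, and don't spend the delay screening clones. Get BAC transgenics carrying additional unmutated mouse Lrrk2 with its own promoter (JAX 012466), whose macrophages are near human levels. Check untreated transgenics and a few littermates against knockouts. If the littermates overlap them, put transgenics in both treatment and vehicle groups, with knockout blood at every session. Set the interval from a short pilot of knockout-subtracted monocyte medians. Present the kinetics as those of overexpressed Lrrk2, and confirm native depletion by immunoblotting sorted cells.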